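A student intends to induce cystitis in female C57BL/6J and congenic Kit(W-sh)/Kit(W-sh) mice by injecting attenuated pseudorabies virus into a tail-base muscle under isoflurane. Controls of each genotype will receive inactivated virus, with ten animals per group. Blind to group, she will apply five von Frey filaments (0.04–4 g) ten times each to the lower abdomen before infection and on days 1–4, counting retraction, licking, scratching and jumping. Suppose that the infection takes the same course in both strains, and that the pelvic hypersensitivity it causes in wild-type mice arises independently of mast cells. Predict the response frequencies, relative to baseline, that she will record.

Kit(W-sh)/Kit(W-sh) mice lack mast cells, but on your assumptions that removes nothing needed for the hypersensitivity, and the infection provides the same stimulus in both strains.

The remaining question is whether the mutants might be generally unable to develop or display visceral pain, since the mutation affects more than mast cells. To flatten their responses, it would have to substantially impair sensory transmission, central sensitisation or the movements being scored. These mice have functional nociceptive pathways and can retract, lick and jump normally, so a defect that large is unlikely. Modest strain differences in sensitivity would appear in her baseline measurements and are largely handled by comparing each animal with itself.

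She should therefore record a progressive rise in response frequency in both infected groups, with little change on day 1, a rise emerging around days 2–3 and the largest increase around days 3–4. The increase over baseline should be similar in mutants and wild types. Responses will grow with filament force, and the change should be clearest with the light and middle filaments if the 4 g filament approaches the ceiling of ten responses. Both groups given inactivated virus should stay near baseline.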